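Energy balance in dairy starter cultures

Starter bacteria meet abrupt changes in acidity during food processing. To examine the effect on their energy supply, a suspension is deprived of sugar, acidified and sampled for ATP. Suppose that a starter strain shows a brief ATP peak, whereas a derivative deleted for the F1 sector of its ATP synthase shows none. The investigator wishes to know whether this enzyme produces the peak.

A mutant measures background only if its other sources of ATP still work. Loss of F1 can leave starved cells deficient in substrate-level phosphorylation as well, so a missing peak may reflect general metabolic failure. Conversely, cells lacking the FO channel can ferment normally and retain part of the peak. Relying on the F1 mutant alone may then exaggerate the enzyme's role.

The proper design includes the parent and both deletions, where viable. Divide each starved suspension three ways, adding acid to one portion, a blank solution to another and glucose to 5 mM to the third. Express ATP per unit biomass, and subtract the change in the blank from the change in each treated portion.

Judge the glucose results before the acid results. Only a mutant whose sugar response resembles the parent's may have its acid response subtracted. The difference is a tentative measure of ATP requiring the intact enzyme, and any peak left in the mutant is reported as unexplained. When no mutant qualifies, no share is calculated. These behaviours are little documented across species, so each organism and starvation regime needs its own test.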